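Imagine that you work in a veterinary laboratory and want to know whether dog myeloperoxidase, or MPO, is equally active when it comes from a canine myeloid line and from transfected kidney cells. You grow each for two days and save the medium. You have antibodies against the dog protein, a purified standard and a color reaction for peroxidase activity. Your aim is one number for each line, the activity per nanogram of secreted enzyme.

An ELISA counts MPO whether or not it still works. That matters because cells and illuminated medium make hydrogen peroxide, which permanently disables the enzyme while it sits in the flask. Each line loses a different share, so even the order of your two lines could be wrong.

The decisive step is therefore to have catalase present while the cells secrete. No care after harvest brings activity back. Use complete medium, keeping scavengers such as serum and pyruvate, and exclude light. Try 0.5 µM catalase first. That is a starting point with no claim to be optimal, so titrate and settle on one dose where specific activity levels off in both lines. Rescue is known from only a few lines, so check yours against flasks without catalase. Also include untransfected kidney cells with it.

Change to fresh catalase medium every 24 hours, and either assay the harvests separately or pool them the same way. To each harvest add 50 nM catalase and 1 mM PMSF, spin, and store at −80°C.

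If the enzyme is scarce, dilute 7 mL twofold in pH 7.3 buffer with catalase, and bind it to 50 µL of SP-Sepharose. Wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

Now the catalase has to go, since it would eat your assay's peroxide. Serum interferes too. Catch the MPO on high-binding plates coated with 2 µg/mL polyclonal antibody, wash, and give it 30–45 minutes with TMB. Run the ELISA in other wells, because this reaction can destroy antigen. Use one purified standard for both curves, roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen, checking those ranges with your canine reagents.

Finally, calculate 100 × active MPO / total MPO. Protected samples should approach 100%. A gap that catalase closes came from peroxide exposure, and only one that survives saturating catalase points to the enzyme itself.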